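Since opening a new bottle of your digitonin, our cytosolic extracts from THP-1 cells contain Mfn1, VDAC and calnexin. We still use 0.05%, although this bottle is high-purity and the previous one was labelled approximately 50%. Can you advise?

The most likely cause is that you are now using about twice as much active digitonin. At 0.05% by weight, the old material supplied roughly 0.025%, so try 0.02 to 0.025% (200 to 250 µg/ml) from the new bottle. Low concentrations selectively open the cholesterol-rich plasma membrane, while higher ones also attack the ER and outer mitochondrial membrane, which fits your three markers.

The conversion is approximate because the impurities also have some detergent activity, so we recommend one short titration:

- Prepare a fresh stock according to the product sheet and make sure it is completely clear before diluting.

- Test 0, 0.005, 0.01, 0.015, 0.025 and 0.05% in your usual buffer, or in 150 mM NaCl and 50 mM HEPES pH 7.4 with protease inhibitors.

- Keep cell number and volume fixed, for example two million PBS-washed cells in 200 µl, since the amount of detergent per cell also matters. Incubate for 10 minutes on ice without vortexing.

- Spin at 500 to 1,000 g for five minutes at 4°C, collect the supernatant well clear of the pellet, and clarify it at about 17,000 g for 10 minutes.

- Blot equal cell equivalents of supernatant and pellet. Choose the lowest concentration that releases most of the GAPDH or LDH while leaving VDAC and calnexin behind. Check cytochrome c too if you need intact mitochondria, as it can leak before membrane proteins dissolve.

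Trypan blue will narrow the range within minutes: look for the lowest dose that stains about 90 to 95% of cells.

If the membrane markers also appear without digitonin, suspect damaged cells or pellet carryover, and check viability and handling. If they persist at the lowest effective dose, shorten the incubation to five minutes and spin the extract at 100,000 g for 45 minutes. Membrane fragments will pellet, whereas solubilized proteins will largely remain, indicating that there is still too much detergent.

Should no concentration separate them cleanly, please send us both lot numbers and the titration blot so that we can investigate the bottle.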